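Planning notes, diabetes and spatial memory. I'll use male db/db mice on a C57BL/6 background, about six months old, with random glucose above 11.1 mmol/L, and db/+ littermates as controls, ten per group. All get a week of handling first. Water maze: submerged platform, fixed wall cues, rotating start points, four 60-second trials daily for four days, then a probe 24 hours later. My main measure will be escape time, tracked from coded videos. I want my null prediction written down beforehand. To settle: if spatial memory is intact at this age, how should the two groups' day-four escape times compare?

Your escape time comes at the end of a chain: the mouse must see the cues, recall the location, swim there and climb out. Only one step is memory.

Diabetes could affect vision, but retinal changes would have to be severe to hide large wall cues, which is unlikely at six months. Swimming is a much bigger problem. Your db/db mice will weigh roughly 50 to 65 g against 30 to 35 g for controls, and typically swim more slowly, float more and climb poorly. As an illustration, the same 3 m route takes 15 seconds at 20 cm/s and 25 seconds at 12 cm/s. That gap is as large as a convincing memory deficit, and handling won't remove it. The 60-second cutoff also scores slow and lost mice identically.

Write down that, with memory intact, db/db mice should still have longer day-four escape times, roughly in inverse proportion to their speed. Make path length or path efficiency your main measure, predicting similar values in both groups, and record speed and floating. In the probe, use target quadrant preference, since crossing counts also depend on speed. Add visible-platform trials afterwards to check vision, motivation and climbing.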